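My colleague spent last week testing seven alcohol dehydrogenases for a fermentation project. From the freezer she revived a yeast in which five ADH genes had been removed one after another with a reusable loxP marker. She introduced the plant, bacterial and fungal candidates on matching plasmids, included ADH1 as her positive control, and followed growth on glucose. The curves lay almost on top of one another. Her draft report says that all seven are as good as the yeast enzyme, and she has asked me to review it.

Most people would begin as she did, by asking whether each candidate matches the positive control. Yet a match means little if something else holds the strain back. Enzymes differing tenfold or more in activity can look identical once each meets the needs of a sick cell. Five rounds of marker recycling make a chromosome rearrangement plausible, although these curves cannot demonstrate one.

The essential missing culture is the wild-type parent. She should run it in the same medium as the ADH1 and empty-vector transformants, take each growth rate from the linear stretch of ln(OD) against time, and calculate µ(ADH1)/µ(parent). Some loss is expected from plasmid burden or altered expression, so there is no fixed pass mark. A value around a third, with curves this similar, would point to the host.

In that case, she should remake only the necessary deletions with Cas9 in a healthy parent, since repairing one suspected lesion may leave others. She should then repeat the controls and all seven candidates. If rates remain bunched despite good recovery, she needs extract activities before claiming equivalence.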